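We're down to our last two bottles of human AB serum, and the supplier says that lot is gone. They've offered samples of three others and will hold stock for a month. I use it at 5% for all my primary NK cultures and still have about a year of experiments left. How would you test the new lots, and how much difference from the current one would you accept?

I'd run all three lots beside the current one at 5%, using frozen NK cells from three donors you know. Keep the basal medium, cytokines and heat inactivation identical, and culture duplicate wells for your usual duration, or 10 to 14 days if you expand them. Start this week so there's time for one repeat.

Measure live cell yield, viability, CD56 and CD16 expression, and K562 killing at three ratios, plus whichever readout your project depends on most. Include unstimulated controls, because a serum that raises background CD107a or interferon gamma can be as troublesome as one that supports poor growth.

As working limits, I'd accept yield within about 20% of the current lot, viability within five percentage points, and killing within ten points, compared within each donor. Widen these if your usual repeats vary more. Reject a lot that is worse in every donor or blunts your main experimental effect, and choose the closest match over the strongest grower. If none passes, ask for an extended hold and sample another supplier.

Order around 18 months' supply, allowing 25 ml per 500 ml of medium, and store it at minus 20°C or colder, aliquoting each bottle when first thawed. Save the old serum to finish ongoing series and for a bridging comparison, so that no experiment changes lots halfway through.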